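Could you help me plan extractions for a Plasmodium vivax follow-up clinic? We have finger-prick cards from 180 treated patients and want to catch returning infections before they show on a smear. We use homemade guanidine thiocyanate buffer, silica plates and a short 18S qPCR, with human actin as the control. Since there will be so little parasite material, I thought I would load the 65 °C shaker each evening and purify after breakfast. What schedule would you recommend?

An early recurrence leaves a few parasite genomes on a card among a vast excess of human DNA, and the two need not behave alike during extraction. For sparse P. falciparum, a night in this hot buffer can cut recovery by around thirtyfold or more while actin improves. An infected patient then looks convincingly clear. This rests on one laboratory's cultured parasites and is unconfirmed for P. vivax, but I would start with a short lysis and check it.

1. Make the buffer with 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Keep the alcohol and do not substitute guanidine hydrochloride, since either change can wipe out parasite detection.
2. Shake the spots at 65 °C for one hour. This limit matters most, even though your amplicon is short.
3. Go straight on to silica binding, washing and elution. If the day is too short, keep the cards dry until morning.
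4. Extract a blank and a low-density P. vivax spot with every plate. When that positive fails, repeat the batch from fresh punches, however healthy actin appears.
5. Establish the expected control Ct from your own eluates.

Before using patient cards, dilute known positive blood to a low density and spot it. Compare any schedule you are considering against the one-hour lysis, with at least three spots per condition and duplicate reactions. Assuming efficient amplification, relative recovery is about 2^(reference Ct − new Ct), using the parasite values. A delay of three cycles would mean that you kept only about an eighth as much.

Confirm your choice in the assay you will use for the clinic. Do not assume that an intermediate incubation is safe, because nobody can yet say when the loss begins.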